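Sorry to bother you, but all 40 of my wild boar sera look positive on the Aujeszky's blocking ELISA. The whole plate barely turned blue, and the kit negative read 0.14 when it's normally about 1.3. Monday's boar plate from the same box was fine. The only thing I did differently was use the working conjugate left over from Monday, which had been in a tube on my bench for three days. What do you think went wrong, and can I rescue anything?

The leftover conjugate almost certainly died, as diluted conjugate keeps poorly at room temperature. In a blocking ELISA little colour reads as positive, so everything looks positive, including your negative control. The plate is invalid and can't be rescued, but your remaining sera are fine to retest.

- Repeat with conjugate diluted just before use, about 11 mL per plate at 100 µL per well.
- For a quick check, add a few microlitres of old and fresh conjugate to separate 100 µL portions of substrate. Fresh should turn blue quickly. If neither does, try new substrate, then new conjugate stock.
- If serum is scarce, run a strip of controls first and look for a negative near 1.3.

Only positives on a valid plate need confirming and reporting.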